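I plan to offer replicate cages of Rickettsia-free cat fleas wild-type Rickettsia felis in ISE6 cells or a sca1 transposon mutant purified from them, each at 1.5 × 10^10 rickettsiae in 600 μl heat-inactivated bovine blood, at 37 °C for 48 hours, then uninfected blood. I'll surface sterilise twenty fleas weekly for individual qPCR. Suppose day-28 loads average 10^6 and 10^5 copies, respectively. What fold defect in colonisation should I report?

The arithmetic gives me tenfold, but I need to check what the two groups of fleas were actually fed. The wild type arrives inside ISE6 cells, whereas the mutant has been purified out of them. Genotype and preparation therefore change together in every cage.

Would that matter with equal numbers of rickettsiae? These are obligate intracellular bacteria, which can be damaged by purification and lose infectivity outside cells. The mutant has to sit unprotected in blood at 37 °C for up to 48 hours, while the wild type starts sheltered in host cells. Even a viability count at the start would miss unequal decay in the feeder. Host cells could also settle, affect feeding or change how bacteria reach the midgut. I would expect the imbalance to favour the wild type, though I can't be sure of its size. A severalfold to tenfold or larger difference in infectious dose seems plausible as a rough estimate, and that is as large as the effect being claimed.

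Might four weeks of growth erase the starting difference? It could if both strains reached the same ceiling, but I can't assume that. A lower dose may also infect fewer fleas, which reduces the mean even when infected fleas carry identical loads. Surface sterilisation doesn't address either problem, and qPCR just after feeding would count dead bacteria along with live ones.

So I wouldn't report any fold defect attributable to sca1 from this design. I could say only that fleas fed purified mutant carried tenfold fewer copies at day 28 than fleas fed cell-associated wild type, and the true genetic effect might be nil. I would give both strains in the same form, prepared in parallel and matched for viable dose, then report prevalence and load among infected fleas separately. If the experiment had already been run, a repeat with identically purified wild type would be the comparison needed to obtain that number.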